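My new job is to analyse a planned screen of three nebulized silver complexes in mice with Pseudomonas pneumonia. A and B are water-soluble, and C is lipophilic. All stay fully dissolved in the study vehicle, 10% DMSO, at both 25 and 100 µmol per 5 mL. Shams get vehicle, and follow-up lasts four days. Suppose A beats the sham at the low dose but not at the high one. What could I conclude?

Precipitation at the top dose would be the obvious suspect, but everything stays dissolved.

What bothers me is that I would only ever see the drug in one solvent's company. A factor that never varies can still change how another factor works, and their joint effect then gets credited to whichever one did vary.

So I would be tempted to write that A is harmful at high doses, when I could only say that about A in DMSO, at most. There is some evidence, sparse and unexplained, that 10% DMSO reverses the dose response of soluble silver complexes in these mice, largely abolishing a high-dose benefit that they have in water. I might discard a dose that works.

I can't treat DMSO as cancelled just because every mouse inhales it. I'll ask for A and B to be given in sterile water, C in the least DMSO that dissolves its top dose, and an infected sham for each vehicle. A and B in that DMSO vehicle will serve only as bridges, at both doses. If their benefits over the matching shams differ by vehicle, I'll judge them in water and compare them with C only as formulations.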